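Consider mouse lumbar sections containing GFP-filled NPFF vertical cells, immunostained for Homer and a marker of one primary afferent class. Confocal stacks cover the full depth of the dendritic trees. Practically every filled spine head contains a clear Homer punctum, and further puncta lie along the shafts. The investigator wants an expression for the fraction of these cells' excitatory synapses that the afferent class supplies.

Let the dendrites carry A synapses from the labelled afferent and B from other sources. Suppose staining reveals these with probabilities p and q. The expected counts are pA and qB, so the measured fraction is approximately

f = pA / (pA + qB).

This equals the true fraction, A / (A + B), when p = q. The total is also right when both approach one.

On dorsal horn GRPR neurons, many synapses have scarcely detectable Homer despite bright neighbours. The probabilities are then unknown and possibly unequal, which is why those cells need Cre-dependent PSD95-tagRFP.

Spines offer a check on detection because nearly all bear an excitatory synapse. Here practically every spine shows Homer, which supports taking p and q as close to one. The expression reduces to

f ≈ A / (A + B).

Ordinary Homer counting therefore serves. With the afferent channel hidden, mark puncta in filled spines and shafts throughout the trees. Reveal the channel, divide apposed puncta by all marked puncta, and report that value for each mouse.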